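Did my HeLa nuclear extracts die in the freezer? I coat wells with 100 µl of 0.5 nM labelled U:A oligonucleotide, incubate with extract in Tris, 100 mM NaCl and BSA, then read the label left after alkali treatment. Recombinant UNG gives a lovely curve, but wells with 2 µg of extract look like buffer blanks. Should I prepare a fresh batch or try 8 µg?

Keep the batch, and repeat the assay with 1 µg/ml herring sperm DNA in both extract and standard wells. Your oligonucleotide is nearly the only DNA available, so nuclear proteins probably coat it and keep the glycosylase out. Under these conditions a healthy extract can look dead, and going beyond about half a microgram tends to deepen the inhibition. Your salt and BSA cannot be relied on to stop this. The standards escape because they lack those other proteins.

With the competitor present, run 0.5, 1, 2 and 4 µg of extract. Fit the standards' retained signal to y = A·exp(−Bx) + C, then obtain each sample's activity from x = −ln[(y − C)/A]/B, leaving out readings near the plateau. Use loads at which activity per microgram stays constant.

The coating explanation is an inference, and the proteins are unidentified, but you can test it. Expose wells to extract, then add excess recombinant UNG before the alkali. Less cleavage than in wells given UNG alone points to inaccessible substrate.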